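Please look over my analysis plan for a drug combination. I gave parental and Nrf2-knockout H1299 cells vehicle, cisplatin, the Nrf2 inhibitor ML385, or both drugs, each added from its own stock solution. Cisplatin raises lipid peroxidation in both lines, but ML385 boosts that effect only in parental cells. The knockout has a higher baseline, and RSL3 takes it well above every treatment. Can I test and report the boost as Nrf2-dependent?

Yes. A knockout result can mislead when the compound needs reductive activation, as a Pt(IV) conjugate does, since deleting Nrf2 may then hamper payload release as well as remove the target. Results on that differ among labs, so with such a conjugate you would check uptake and release in each line. You added free cisplatin and free ML385, and neither needs reduction to act. The ordinary analysis applies.

For each independent experiment and genotype, calculate the boost as the combination signal minus the cisplatin signal. Compare those boosts directly between genotypes and give the difference with its confidence interval. Significance in one line and its absence in the other would not be enough by itself. Plot vehicle baselines alongside fold changes, and include RSL3 to show that the knockout had room to rise.

If the difference holds, report that ML385 enhances peroxidation under cisplatin treatment in an Nrf2-dependent manner. Should ML385 alone lower Nrf2 targets without raising peroxidation, describe it as a possible sensitizer.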